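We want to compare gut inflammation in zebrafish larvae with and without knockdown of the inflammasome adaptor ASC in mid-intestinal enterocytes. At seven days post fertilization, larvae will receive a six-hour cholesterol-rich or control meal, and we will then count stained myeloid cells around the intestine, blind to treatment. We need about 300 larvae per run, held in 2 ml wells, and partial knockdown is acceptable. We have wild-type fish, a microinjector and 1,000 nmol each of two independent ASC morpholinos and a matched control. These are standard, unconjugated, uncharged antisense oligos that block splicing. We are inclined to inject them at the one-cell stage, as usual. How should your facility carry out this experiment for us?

An injection at the one-cell stage would have to last a week, and morpholinos are usually effective for only three to five days. They are chemically stable, but growth dilutes them, especially in the dividing gut epithelium, so ASC could be back by your test meal. Injection also reaches the whole embryo, including the myeloid cells you are counting. Even a positive result would therefore not point to enterocytes, and a higher dose would add toxicity without fixing that.

Your target cells offer another route. By five days the larvae have an open gut and swallow the surrounding water, and specialised mid-intestinal enterocytes avidly take up large molecules from the lumen. Morpholinos resist digestion and cross skin poorly, so adding them to the water should concentrate them in roughly the cells you want, at the right time. The weak step is escape from endosomes to the nucleus, which is inefficient for unconjugated oligos. Heavy, sustained uptake may nevertheless be enough for the partial knockdown you need.

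Supply might seem to rule out bathing, but a starting concentration of 20 µM in 2 ml takes 40 nmol per well. With twenty larvae per well, 300 larvae need fifteen wells, or five per oligo. That uses 200 nmol of each per filling, so your stocks cover five fillings, enough for a pilot and about three runs.

We should therefore immerse the larvae from day five to day seven, allowing time for existing ASC protein to decline, then give the meals and count blind, balancing diets across runs and treating wells as replicates. I am confident that injection would not answer your question, and moderately confident that immersion will. Before the full runs, we should check splicing and ASC protein in dissected mid-intestine for both morpholinos against the control. We should also check that sorted myeloid cells retain normal splicing, so that you can reasonably attribute any reduced inflammation to the epithelium.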